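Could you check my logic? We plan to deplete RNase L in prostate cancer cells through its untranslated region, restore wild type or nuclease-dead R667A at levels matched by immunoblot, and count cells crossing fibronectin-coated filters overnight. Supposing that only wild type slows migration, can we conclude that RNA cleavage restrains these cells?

Most people would ask about poor mutant expression, but your matched levels cover that. My concern is that one alteration carries the whole argument. A protein's functions share structure, so damage aimed at one often reaches another. HIV integrase mutations meant to remove RNA binding, for instance, also remove binding to a host protein.

R667A may likewise disturb partner binding, and you would credit that loss to cleavage. In fact, well-expressed R667A can fail to suppress migration while Y312A, inactive because it binds the activator poorly, works like wild type. The reason is unconfirmed.

So add Y312A at the same level, along with residues 1–335, which lack the nuclease domain. Check each for ribosomal RNA cleavage after transfecting the activator 2-5A into cells without endogenous activity. One verified inactive variant that rescues argues that cleavage is dispensable. With R667A alone, report failed rescue and leave the catalytic requirement unresolved.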